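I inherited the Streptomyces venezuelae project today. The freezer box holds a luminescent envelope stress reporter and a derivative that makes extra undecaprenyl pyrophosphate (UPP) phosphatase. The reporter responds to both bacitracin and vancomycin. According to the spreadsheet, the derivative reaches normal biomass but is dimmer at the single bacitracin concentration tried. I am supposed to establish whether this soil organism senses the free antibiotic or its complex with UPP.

The standard argument is that less UPP gives less light, but I can't rely on it. A surplus of phosphatase could cost half the signal through a general disturbance that biomass would never reveal. A catalytically dead version won't settle things either, since catalysis might cause the disturbance.

What I need is sensitivity. If the complex matters, more UPP should mean that less drug does the same job. Accumulation may give the cleaner answer, so I'll knock out the principal phosphatase and also restore it.

For each strain I'll cover zero through saturating bacitracin, as far as growth permits, after finding the earliest stable reading time. I'll look at unscaled plateaus first, then stretch each curve over 0 to 100 and fit y = 100/(1 + (EC50/dose)^h) for midpoint and slope. An extra sum-of-squares F test will tell me whether the midpoints differ.

Vancomycin binds a different target, so its midpoint must stay put, as should a related sensor's. Only then would a bacitracin shift suggest UPP dependence, though not direct binding. Experience elsewhere is mixed, so I should check that the pool really rises here.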